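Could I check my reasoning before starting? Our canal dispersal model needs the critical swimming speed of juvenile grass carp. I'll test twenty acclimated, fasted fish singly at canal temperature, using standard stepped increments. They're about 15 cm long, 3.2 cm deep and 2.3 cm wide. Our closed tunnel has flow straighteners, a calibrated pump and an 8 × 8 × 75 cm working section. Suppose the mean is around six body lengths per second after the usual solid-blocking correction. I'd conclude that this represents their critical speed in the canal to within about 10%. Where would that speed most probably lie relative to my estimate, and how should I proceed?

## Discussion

Is blocking a problem here? I treat the fish as an ellipse and get about 5.8 square centimetres. The tunnel section is 64, so blockage is about 9%. That is modest, and you correct for it. What about temperature, digestion or uneven flow? Acclimation, fasting, straighteners and calibration make those small worries.

Is the section long enough? It holds five body lengths. Near fatigue, fish switch to bursting forward and coasting back. Short chambers restrict that gait and end trials early. Five lengths allows some of it, though I doubt it allows as much as a canal.

Is it wide enough? I expect the tail to sweep about 3 cm. That leaves 2.5 cm on each side of a centred fish. Steady beats fit. But bursts use larger sweeps, and a tiring fish wanders. With barely half a body length of width, it has little room to manoeuvre or recover.

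Does the correction cover that? No. It only accounts for water speeding up around the body. Could the walls help instead? A fish can shelter in slow water there. At about 90 cm per second behind straighteners, though, I expect that layer to be much thinner than the fish. Confinement also adds drag through the pressure drop along the body and its wake. So the remaining effects mostly push the measured speed down.

Where does that leave the canal speed? I think it most probably lies above your estimate, and the gap could well exceed 10%. I am fairly confident of the direction but unsure of the size. Your model could then treat passable currents as barriers.

How would I proceed? I would run the tunnel trials and treat the mean as a probable lower bound. Before claiming 10%, I would test a subset with the same increments in a much wider, longer open flume, then scale the model input by that ratio.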